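After an hour in rapamycin, tagged DAAM1 has barely gathered at a membrane anchor that free proteins reach in minutes. Actin filaments probably hold it back, so it can seem inactive. In general, a tag's success with one cargo doesn't guarantee delivery of another.

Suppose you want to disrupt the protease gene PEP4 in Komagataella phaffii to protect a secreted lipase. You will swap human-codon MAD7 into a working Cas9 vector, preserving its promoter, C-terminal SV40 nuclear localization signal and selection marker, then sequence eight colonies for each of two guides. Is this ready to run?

Again an old tag has a new cargo, which will look ineffective if it never arrives.

| Part | Recruitment | Editing |
|---|---|---|
| Reassuring precedent | Free protein | Cas9 |
| New cargo | DAAM1 | MAD7 |
| Destination | Membrane | Nucleus |
| False verdict | Inactive protein | Useless guides |

Nothing implicates actin here, but human-codon MAD7 edits poorly with SV40, whether from too little import or a toxic excess, and sixteen colonies could easily contain no mutant.

Settle the signal first. For MAD7 in this yeast, one C-terminal signal from the host's Set7 protein can outperform SV40 more than tenfold. Screen both with several coding sequences, as the choices interact and host codon optimization can stop editing altogether. Use GUT1, scoring 40–70 colonies each for poor growth on glycerol. Evidence for the ranking is limited to that locus, so validate your winner at PEP4 by sequencing for frameshifts.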